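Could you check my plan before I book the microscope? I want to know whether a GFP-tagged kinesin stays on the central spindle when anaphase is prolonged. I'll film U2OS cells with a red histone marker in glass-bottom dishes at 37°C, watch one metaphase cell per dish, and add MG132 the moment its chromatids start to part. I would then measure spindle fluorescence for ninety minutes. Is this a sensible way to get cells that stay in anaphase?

Go ahead and dose at anaphase onset, using a final concentration of 20 µM MG132. That schedule does fail in Drosophila S2 cells at 25°C, which exit mitosis anyway, probably because inhibition builds up too slowly. People using those cells should start by dosing in metaphase and selecting cells that enter anaphase 30–60 minutes later. You have U2OS cells at 37°C, however, where addition at onset or 1–2 minutes before gives hours of arrest. A long lead would only risk trapping your cells in metaphase.

Do be prompt, because adding the drug even 1–2 minutes after onset leaves anaphase duration unchanged. Have it diluted in warm medium before you choose a cell, watch the histone channel closely, and mix it in at the first sign of separation. Treat control dishes with vehicle in the same way.

Arrested cells will keep their chromatids separated and condensed long after the controls have exited. Review each full movie for any return to a metaphase-like arrangement, and measure your kinesin over the frames in which the chromatids are apart.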